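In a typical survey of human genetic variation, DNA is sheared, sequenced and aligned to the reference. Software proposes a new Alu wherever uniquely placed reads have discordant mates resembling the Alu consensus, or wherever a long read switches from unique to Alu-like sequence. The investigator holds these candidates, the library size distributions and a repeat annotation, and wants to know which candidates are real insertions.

Consider what a genome without new insertions would produce. Its 7SL RNA loci, being Alu's relatives, would supply matching reads of both kinds outside any Alu-only mask. It follows that all candidates within 200 bp of 7SL annotations must go.

Its oversized fragments would also link unique DNA to resident Alus, creating false calls up to a fragment length away. That distance therefore sets the Alu padding for pair-only evidence. Long, uniquely placed split reads cross the junction itself and need no such padding.

Neither distance is established as optimal; adjust each until nearby candidate density reaches background.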